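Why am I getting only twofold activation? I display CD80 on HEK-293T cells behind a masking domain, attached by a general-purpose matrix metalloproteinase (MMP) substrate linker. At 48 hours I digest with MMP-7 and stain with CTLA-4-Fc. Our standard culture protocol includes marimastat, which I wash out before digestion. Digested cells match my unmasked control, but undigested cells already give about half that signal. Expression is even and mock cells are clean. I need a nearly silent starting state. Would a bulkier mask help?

Move to cells lacking MMP-2, -11, -15, -16 and -17, once you have confirmed that your mask works with a same-length 3C protease linker. Redesign the mask only if that version leaks too.

HEK-293T expresses all five enzymes and can unmask nearly everything carrying a promiscuous linker. Having marimastat in the medium doesn't rule this out, since inhibition can leave background that the combined knockout removes.

If nobody can send you the line, budget at least several weeks for Cas9 electroporation with three guides per gene, single-cell sorting and sequencing of all five loci. Make sure unmasked CD80 expression is unimpaired. Then transfect at about 70% confluence, switch to Opti-MEM at 24 hours and harvest at 48.

Meanwhile, titrate marimastat from transfection onward and use the lowest nontoxic dose where background levels off. Wash just before a short digestion, and accept partial masking.

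Not every lab sees the same thing, so test your clone. With signals adjusted for expression, (undigested − mock)/(unmasked − mock) should match the 3C construct, and MMP-7 should still restore staining.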